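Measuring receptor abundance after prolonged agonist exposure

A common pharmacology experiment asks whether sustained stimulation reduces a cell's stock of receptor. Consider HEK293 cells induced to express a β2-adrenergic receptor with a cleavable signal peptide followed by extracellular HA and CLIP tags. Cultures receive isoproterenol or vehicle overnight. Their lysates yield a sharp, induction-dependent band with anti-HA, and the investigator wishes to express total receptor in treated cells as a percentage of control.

An inducible band demonstrates specificity, but it may represent only a minority of the receptor. With this tag arrangement, anti-HA can recognize immature protein while missing the more abundant mature, N-glycosylated species, even in denatured samples. Degradation of mature receptor could then pass unnoticed.

The blot should therefore be probed with a CLIP-reactive anti-SNAP antiserum. Cleared detergent lysates are warmed to 60–65 °C in reducing buffer and run beside three controls: parental cells, uninduced cells and cells given about 6 µM tunicamycin throughout induction. Genuine receptor bands are missing from the parental lane, and the mature band gives way to a faster species with tunicamycin.

After background subtraction, total receptor equals (mature + immature) / loading signal. The treated total is divided by the vehicle total and multiplied by 100. Near-saturating radioligand binding to membranes offers an independent check of the trend, although it counts only binding-competent receptor.

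The supporting evidence is qualitative and confined to one construct and one HA reagent, and direct masking by glycans is unproven. Anti-HA remains acceptable wherever it reproduces the anti-SNAP/CLIP pattern on the same samples.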